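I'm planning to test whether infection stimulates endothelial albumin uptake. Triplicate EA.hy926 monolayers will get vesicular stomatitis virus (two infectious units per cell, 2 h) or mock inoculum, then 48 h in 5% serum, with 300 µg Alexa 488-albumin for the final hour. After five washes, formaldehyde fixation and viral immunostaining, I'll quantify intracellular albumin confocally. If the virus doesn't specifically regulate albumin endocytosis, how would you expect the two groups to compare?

My first thought is that no specific regulation should mean equal uptake, but that depends on what is left to image. Albumin uptake assays were developed on living, attached, well-spread endothelium. They rely on intact membranes to exclude free tracer, on active endocytosis, and on cells staying put through washing. Such an assay can work with a virus that leaves its host largely intact, so I need to ask whether this one does.

Vesicular stomatitis virus is rapidly lytic, and I would expect EA.hy926 cells to be permissive. Two infectious units per cell should infect roughly 86% initially, with progeny reaching most of the remainder within hours. Its matrix protein shuts down host gene expression and causes rounding, with extensive death typically developing within about a day. Interferon would have to protect most of the monolayer to rescue a 48 h measurement, which seems unlikely when so many cells are infected at the outset.

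That undermines the readout in both directions. Five washes will remove many dying cells, leaving an unrepresentative remnant. Cells with damaged membranes can admit albumin without endocytosis, and any that is retained will be fixed in place. Rounding can concentrate the signal, while failing metabolism reduces real uptake. Viral staining would confirm infection without telling me whether a cell was alive.

So I would not expect the groups to match. I would expect an intact mock monolayer with punctate albumin, and a largely destroyed infected one with less total vesicular uptake and erratic, sometimes very bright, remaining cells. Neither direction would demonstrate specific regulation. I would move the assay to roughly 4 to 6 h after infection, confirm that cell number and shape are preserved, add a fixable dead-cell dye before fixation, and score only intact, antigen-positive cells, with a 4 °C control for surface binding.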